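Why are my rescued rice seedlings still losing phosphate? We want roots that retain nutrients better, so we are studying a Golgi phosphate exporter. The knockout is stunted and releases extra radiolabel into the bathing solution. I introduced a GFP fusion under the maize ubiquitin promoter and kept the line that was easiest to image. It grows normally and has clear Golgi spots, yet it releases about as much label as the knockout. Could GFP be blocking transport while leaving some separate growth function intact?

Results like these can arise because phosphate has two ways out. Without the exporter, it apparently stays in the Golgi lumen and is secreted. With a large excess of exporter, the Golgi defect can be repaired while a little protein reaches the plasma membrane, where it probably lets phosphate out directly. Growth recovers and the images look right, but efflux stays high. Your line therefore cannot tell you whether GFP blocks transport.

The decisive step is to make at least two lines carrying the fusion under its native promoter in the knockout. Measure their transcript levels, and that of your present line, relative to wild type.

Assay all of them beside wild type and the knockout. Load with tracer for about two hours, wash cold, and follow release into medium containing unlabeled phosphate. Fractional efflux is medium counts / (medium counts + tissue counts). If native expression restores the wild-type value, the fusion works.

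Then investigate the ubiquitin line as a separate gain-of-function experiment.

1. Measure sulfate or nitrate release in the same lines. Normal values argue against leaky roots.
2. Image native-promoter and ubiquitin lines at identical settings with an outline stain, searching for a faint rim beside the bright spots.
3. Compare 100 micromolar brefeldin A with solvent alone. Secretory loss should fall. Surface transport should be less sensitive, although that is untested and the drug disturbs other trafficking.
4. Overexpress the fusion in wild type against an empty vector. A rise there cannot be failed rescue.

Phosphate-specific loss together with a surface rim suggests an active, partly misplaced protein. That explanation rests on indirect evidence, and not every Golgi transporter behaves this way, so check yours. Nobody knows the expression threshold either, so simply picking a somewhat dimmer ubiquitin line will not settle the question.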